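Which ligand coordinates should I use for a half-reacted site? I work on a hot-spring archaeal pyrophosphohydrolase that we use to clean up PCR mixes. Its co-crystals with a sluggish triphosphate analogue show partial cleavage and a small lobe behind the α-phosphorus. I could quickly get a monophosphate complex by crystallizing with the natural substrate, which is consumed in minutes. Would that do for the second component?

Use your analogue co-crystals instead, kept until cleavage is complete. Rapidly consumed substrate can give the same relaxed pose as added product, leaving your lobe unfilled. Product arising slowly within the lattice can hold its new oxygen on the attack axis, even once metal and leaving group are invisible.

Add no more analogue, harvest at intervals, and require omit maps with a clear monophosphate and no outer phosphates. Build your second component from those maps. Support comes from one enzyme only, so compare with a product soak and use either if they agree.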